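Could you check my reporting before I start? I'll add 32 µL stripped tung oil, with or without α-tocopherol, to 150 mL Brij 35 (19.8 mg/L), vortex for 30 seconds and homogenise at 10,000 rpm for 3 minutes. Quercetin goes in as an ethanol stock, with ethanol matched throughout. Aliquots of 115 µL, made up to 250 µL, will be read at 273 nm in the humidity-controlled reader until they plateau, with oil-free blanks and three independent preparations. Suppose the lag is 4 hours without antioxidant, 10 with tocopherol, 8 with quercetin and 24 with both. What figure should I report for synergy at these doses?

Let's start with what each antioxidant adds. The unprotected emulsion already lasts 4 hours, so tocopherol contributes 6 hours and quercetin 4. If their effects simply added, we would expect a lag of 4 + 6 + 4 = 14 hours. We observe 24, which is 20 hours of protection where we expected 10. Dividing 24 by 10 + 8 would count the baseline twice and understate the effect.

Now we should ask whether the droplets could merge over a day, changing interfacial area and scattering enough to imitate that extra protection. The surfactant is sparse, so some drift is possible. However, we have only about 0.02% oil before dilution and 0.01% in the wells, which makes collisions relatively infrequent, and all four treatments get the same surfactant, homogenisation and ethanol. We are also timing the fall of a strong conjugated triene absorbance at 273 nm. Gradual scattering changes would mostly tilt the baseline, whereas removing the synergy would require an artefact that delays the fall by 10 hours specifically in the combination. That is unlikely here.

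Quercetin also absorbs in this region and changes as it oxidises. At ordinary antioxidant doses its contribution should be small beside the triene signal, and oil-free blanks containing the matching quercetin dose will account for much of it.

So we report a synergy ratio of (24 − 4) / [(10 − 4) + (8 − 4)] = 2.0, meaning twice the additive lag extension, or 100% above additivity, at these doses. We should give the formula alongside it, since conventions differ, and can add that the lag was 10 hours longer than the additive prediction of 14.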